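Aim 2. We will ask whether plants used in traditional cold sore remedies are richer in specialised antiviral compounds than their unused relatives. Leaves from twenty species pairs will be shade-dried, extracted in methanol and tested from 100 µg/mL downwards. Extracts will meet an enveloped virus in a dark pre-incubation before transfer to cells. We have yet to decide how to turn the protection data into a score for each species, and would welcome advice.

Review. The hypothesis concerns compounds peculiar to certain plants, but the assay also responds to compounds that nearly all of them yield. If one of those is sufficiently potent, it can dominate the comparison without ever being a major peak.

My concern is pheophorbide A, which arises as chlorophyll degrades. At your top dose, a content of only 0.05% gives 50 ng/mL, which can be strongly protective despite dark incubation. Scattered across both groups, it could bury a real difference. If the medicinal leaves happen to yield more, it could create a false one.

The proposal should state that this pigment alone can explain an extract's activity, and that mixed results from other laboratories make an in-house check necessary. Budget for an authentic standard and HPLC at 650 nm on all forty extracts. Add three independent titrations of the pure compound under your exact assay conditions, with up to twenty concentrations crowded around the steep region. From these, predict the protection due to pigment at each non-toxic extract dose, avoiding doses where it approaches 100%. Score species by measured minus predicted protection at matched doses. Call this unexplained activity, since tannins or other chlorophyll derivatives may contribute, and give chemical follow-up to species with a significant excess.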